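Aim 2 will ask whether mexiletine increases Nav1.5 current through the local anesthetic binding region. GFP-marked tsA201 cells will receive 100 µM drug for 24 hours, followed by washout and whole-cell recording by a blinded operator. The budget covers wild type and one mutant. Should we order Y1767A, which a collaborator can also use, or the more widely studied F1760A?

Review: One candidate owes its reputation to an effect that this aim does not measure. A contact essential for a drug's rapid action may be dispensable for its slow one, probably because the protein presents a different shape while travelling to the surface. F1760 dominates acute block, yet F1760A current still climbs after a day in mexiletine. With that mutant alone, we would be tempted to declare the region irrelevant.

Order Y1767A, which essentially abolishes the increase. Divide each transfection, including wild type, between drug and vehicle, and hold near −140 mV after confirming full availability. Expect a treated-to-vehicle current density ratio above one for wild type and near one for the mutant, and test the construct-by-treatment interaction. Since the substitution could also alter folding or gating, describe that outcome as support for a binding requirement rather than proof.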